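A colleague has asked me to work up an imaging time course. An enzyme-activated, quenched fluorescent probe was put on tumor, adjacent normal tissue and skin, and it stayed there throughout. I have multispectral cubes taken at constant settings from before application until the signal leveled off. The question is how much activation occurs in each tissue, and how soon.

What is actually emitting here? With no wash, unreacted probe remains in view, and quenching is never perfect. One dye spectrum would make me call that light activation. Removing the first frame would still leave me overestimating wherever probe pools later, and underestimating wherever it drains or gets used up.

The unreacted form may have its own spectral shape, so I should measure it. I'll use the earliest treated skin, since tumor can begin activating within a minute. For the activated form I'll use tumor at its peak, which also captures tissue binding and optics. Each needs its own autofluorescence subtracted.

Adding pre-probe tissue and bare stage gives me four fixed spectra to fit to every cube with nonnegative weights. I'll sum just the activated weight per region, remove its pre-probe value, and scale by area and any differences in volume.

I can't assume this probe shifts, as support for that is limited. I'll compare normalized shapes against replicate scatter, check that skin reads as intact, and request an inhibitor control. If the shapes coincide or the weights swap erratically, I'll settle for one spectrum with baseline subtraction.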